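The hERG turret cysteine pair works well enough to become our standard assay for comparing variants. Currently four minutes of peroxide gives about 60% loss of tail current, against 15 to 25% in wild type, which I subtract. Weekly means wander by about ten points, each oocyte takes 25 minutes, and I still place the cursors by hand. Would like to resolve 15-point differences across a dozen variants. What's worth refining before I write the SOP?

I'd work on the wild-type background and the weekly drift first, since both are about as large as the difference you want to detect.

- Standardize the peroxide. Dilute it just before each run from a dated, refrigerated stock, checked weekly by absorbance at 240 nm (43.6 per molar per centimeter). Fix the flow, temperature and voltage protocol, since crosslinking may depend on gating state.

- Check both single mutants, if you haven't. Peroxide can inhibit through one unpaired cysteine, so correcting against wild type alone can overstate the crosslink's effect. Look for a loss beyond wild type's that DTT doesn't reverse.

- Run one dose and time series. Try your present concentration, a third and a tenth, and choose the mildest exposure that keeps a good mutant response with wild type ideally below 10%. Stay short of the plateau, where variants that react at different rates look alike. If the background stays high or a single reacts, try diamide, or 1 µM copper sulfate for about 40 seconds. Copper may not suit hERG or this pair, so confirm that it spares wild type and both singles, and that its effect survives washout and reverses with DTT.

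- Start fully reduced. Check whether fresh DTT increases the baseline current. If so, variable spontaneous crosslinking may explain some drift, and you should pretreat off the rig with a fixed wash interval.

- Run the parent pair every day. Interleave it with the variants and compare within each frog's batch. Correct for background by dividing fractions remaining, since independent losses multiply: 40% remaining against 80% in wild type is a 50% specific loss. If a single reacts, approximate the background as single 1 × single 2 / wild type, all as fractions remaining. Check any hits without the cysteine pair too.

- Script the analysis. Use fixed windows, consistent leak subtraction and preset limits for baseline drift, leak and amplitude. Running your old files through it will show how much scatter came from the cursors, and whether the rest lies within or between batches.

That reanalysis also sets your sample size. With a within-batch SD of eight points, you need about six oocytes per group for 80% power at 15 points, or about ten allowing for twelve comparisons, spread over at least three frogs. That is roughly 50 rig hours before controls, so if DTT reversal is part of your 25 minutes, do it on only a few per variant.

Before freezing the SOP, run the parent and one variant across three batches. If their difference holds within about five points, drifting absolute means won't matter.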